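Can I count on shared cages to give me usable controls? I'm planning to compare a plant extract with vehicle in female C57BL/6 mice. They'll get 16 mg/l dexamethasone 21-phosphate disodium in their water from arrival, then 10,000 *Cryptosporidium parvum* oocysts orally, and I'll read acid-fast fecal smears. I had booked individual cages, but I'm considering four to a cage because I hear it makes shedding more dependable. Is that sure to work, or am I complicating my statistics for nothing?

Booking a cage for each mouse is the usual route to independent replicates, and its flaw here is that you lose much of the shedding you hope to reduce. Expect about a third or more of lone mice to have negative smears, with counts several-fold to tens of times below those of grouped mice. A useful extract could then look no better than vehicle.

So yes, you can rely on grouping for this protocol. Nearly all mice kept in fours shed on that regimen, though their counts still differ widely. Nobody knows why it works. Social stress and re-exposure to cagemates' oocysts are both possibilities, but you can go ahead without settling that.

1. Put the mice in fours on arrival and leave those groups intact to the end.
2. Assign extract or vehicle to whole cages at random, with several cages on each. With only one cage per arm, you couldn't tell a cage difference from a treatment effect.
3. Take pellets straight from each mouse, or stand it in a clean 1-L plastic beaker for about 10 minutes. That preserves the individual data you wanted.
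4. Collect on several days and average the counts for each animal.
5. Compare the arms using cage means, or use the mouse averages in a model with a random cage effect. Treating cagemates as independent would overstate your precision.

The price is that you may need more animals. Work out the sample size for independent mice using figures from grouped controls, then multiply by 1 + (m − 1)ρ, with m mice per cage and a within-cage correlation of ρ. For illustration, a requirement of 10 mice with ρ = 0.3 becomes 10 × 1.9 = 19, which rounds up to five cages per arm.

Those extra mice cost less than a trial whose controls fail. Change the booking to cages of four.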